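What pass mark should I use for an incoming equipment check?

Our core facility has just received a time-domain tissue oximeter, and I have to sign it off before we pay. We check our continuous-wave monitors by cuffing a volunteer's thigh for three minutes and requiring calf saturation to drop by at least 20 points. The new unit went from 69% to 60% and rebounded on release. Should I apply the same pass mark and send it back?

That result alone is no reason to return it. Your pass mark belongs to your existing monitors, because desaturation rates depend on the sampled volume and algorithm. On resting forearm, time-domain readings may lose only about 4 points per minute, while a clinical continuous-wave device can fall more than twice as fast from a similar baseline. Greater depth sensitivity does not promise a faster drop, and an oxygen-consumption estimate will not give a dependable limit either.

The forearm figure comes from limited evidence and cannot serve as a calf specification. Ask the manufacturer for calf values with matching probe spacing and fitting method, and run its recommended performance checks.

Then record several volunteers at one muscle site, noting fat thickness and confirming with Doppler that distal flow stops. Fit the first-minute slope and calculate the expected three-minute drop as three times that rate, checking that the trace stays straight. Set a provisional range for this unit from those recordings. Comparison with the old monitors cannot establish which is more accurate.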